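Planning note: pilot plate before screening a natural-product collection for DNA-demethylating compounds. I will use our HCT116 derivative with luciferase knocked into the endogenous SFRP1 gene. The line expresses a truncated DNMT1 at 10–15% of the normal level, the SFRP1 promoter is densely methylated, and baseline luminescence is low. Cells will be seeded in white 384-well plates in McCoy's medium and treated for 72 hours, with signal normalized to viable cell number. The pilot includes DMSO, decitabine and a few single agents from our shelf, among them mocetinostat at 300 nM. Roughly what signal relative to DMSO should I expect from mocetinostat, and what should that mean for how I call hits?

Mocetinostat inhibits class I histone deacetylases and does not directly remove DNA methylation. In ordinary HCT116 cells, densely methylated genes such as SFRP1 respond poorly to HDAC inhibition alone, which would suggest a signal close to DMSO. However, such genes become responsive once DNMT1 is partly disabled, as with low-dose decitabine, and your line has a genetic version of that pretreatment built in.

The dense methylation and low baseline do not rule this out. They show that the remaining DNMT1 is enough to maintain silence while the deacetylases are working, but say little about what happens when those are inhibited. DNMT1 also helps recruit repressive complexes, so a scarce, truncated protein could leave the promoter methylated yet much easier to activate. Mocetinostat at 300 nM is in the range that inhibits HDAC1 and HDAC2, and 72 hours allows ample time for luciferase to accumulate.

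Toxicity could distort the normalized ratio, but your raw luminescence and viability readings will reveal that. The harder problem is real transcription without demethylation, which would look just like the activity you want. Natural-product collections can contain HDAC inhibitors, and raising the hit threshold could keep these while discarding weak demethylating agents.

I would therefore expect mocetinostat to give a clear signal, plausibly around tenfold over DMSO or more. The direction follows from the sensitized background, but the magnitude is a guess, especially with such a small denominator. Run the pilot with mocetinostat treated as a probable positive, and set the threshold from the DMSO wells. Because the risk of mistaking HDAC inhibition for demethylation is substantial, call primary hits SFRP1 reactivators, and describe them as demethylating only after bisulfite sequencing shows loss of promoter methylation.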